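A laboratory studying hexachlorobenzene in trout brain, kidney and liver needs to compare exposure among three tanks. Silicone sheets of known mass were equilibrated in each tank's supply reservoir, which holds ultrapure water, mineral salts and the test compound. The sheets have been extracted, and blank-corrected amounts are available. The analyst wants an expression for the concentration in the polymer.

A sheet of mass m at concentration C holds mC. In tissue it also absorbs a lipid mass fm, carrying fmKC, where K is the lipid/silicone partition coefficient. The extracted amount is therefore A = mC(1 + Kf). Because f varies between organs without following their fat content, sheets exposed to tissue each need their gain measured.

These sheets, however, sat in a salt solution with no lipid to absorb. Thus f = 0, and the expression reduces to the usual C = A/m. Divide each amount by its sheet mass and compare the supplies directly.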